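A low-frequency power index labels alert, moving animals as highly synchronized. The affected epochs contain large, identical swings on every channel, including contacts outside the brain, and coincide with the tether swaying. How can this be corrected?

The index is counting tether artifact as slow cortical activity. Identical swings on contacts outside the brain point to cable movement or a disturbed shared reference, so remove that common signal before computing power.

For existing data, re-reference to a local bipolar pair, such as a superficial and a deep cortical contact a few hundred micrometres apart. Alternatively, subtract an intact contact outside the brain, or regress it out if the artifact's size varies slightly between channels. Be careful with a common average on a small array, because real slow waves are also widely shared and would be removed. Raising the high-pass cutoff is a poor fix for the same reason: the sway overlaps the band you want to measure.

Mark any clipped epochs as missing, with a margin of about half a second or until the baseline recovers, since subtraction cannot restore them. Then recompute the index and reset its thresholds. Moving epochs should now score as desynchronized and no longer track low-frequency power on the outside contacts, while quiet rest or sleep should still show slow waves. If running still scores high, check whether your band includes hippocampal theta, and narrow it to about 1 to 4 Hz.

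To find the source, gently move the tether while the animal is still, then touch the connector and the reference lead in turn. Swings from cable movement call for strain relief at the implant, a supported tether or commutator, and a headstage mounted directly on the head. Swings from touching the connections suggest a loose plug, ground or reference, so check continuity, secure the plug and keep those wires short and cemented down.

If some epochs cannot be cleaned, flag them using the outside contacts and classify them from video, an accelerometer or EMG. Report how much was excluded in each condition, because dropping these epochs selectively removes active behaviour.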